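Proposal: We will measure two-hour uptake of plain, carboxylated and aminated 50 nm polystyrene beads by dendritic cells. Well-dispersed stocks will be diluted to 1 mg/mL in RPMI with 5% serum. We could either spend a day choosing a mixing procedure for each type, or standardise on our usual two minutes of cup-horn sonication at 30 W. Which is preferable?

Review: The second option imposes an inherited setting on unlike materials, which tends to penalise whichever is furthest from its own best conditions. Antibody testing has this problem: pre-incubation on ice lets an antibody block the human protein BAK, yet makes it seem useless against mouse BAK, which it binds more slowly.

Your usual sonication would similarly disadvantage the aminated beads. They alone would reach the cells aggregated, and you could mistake an effect of particle size for one of surface chemistry.

Take the first option. Sonication itself produces those aggregates, for reasons not established. Vortexing leaves the beads largely single initially, although their zeta potential drops almost to zero, so don't assume that serum makes clumps unavoidable. Compare vortexed and sonicated aliquots of each type by light scattering, with a medium blank. Choose the gentlest method that repeatedly gives a bead-sized main peak and polydispersity near 0.2 or below. For aminated beads, start with vortexing immediately before dosing.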